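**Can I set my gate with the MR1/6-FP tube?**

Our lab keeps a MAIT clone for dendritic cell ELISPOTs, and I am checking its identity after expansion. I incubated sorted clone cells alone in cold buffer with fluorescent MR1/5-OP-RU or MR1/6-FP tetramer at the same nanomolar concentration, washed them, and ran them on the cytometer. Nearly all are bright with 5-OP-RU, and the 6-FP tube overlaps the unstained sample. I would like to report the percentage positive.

A staining signal arises when labeled tetramer binds receptors on the T cell surface and stays attached through the washes. The fluorescence therefore reflects binding of the complex you added, and the matched 6-FP tube shows how much sticks when MR1 carries a different ligand.

There is a setting in which this control needs more care. When soluble MR1/6-FP is fed to dendritic cells at high doses in an activation assay, a clone may respond even though it ignores the same reagent on a plate. That involves presenting cells taking up the material, and it should not be assumed to carry over to staining. You had sorted T cells by themselves in cold buffer and measured binding, so the concern does not apply.

Go ahead with your gate. Select live single cells, place the boundary just above the 6-FP distribution, and apply it unchanged to the 5-OP-RU tube. Report the percentage positive and show both plots. Your result supports ligand-specific tetramer binding by the expanded clone.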